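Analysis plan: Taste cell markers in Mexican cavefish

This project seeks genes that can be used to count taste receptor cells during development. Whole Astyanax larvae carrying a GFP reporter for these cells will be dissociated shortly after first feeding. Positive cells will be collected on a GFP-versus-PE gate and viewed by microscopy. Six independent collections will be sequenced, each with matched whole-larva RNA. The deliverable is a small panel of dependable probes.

Enrichment rank alone will not determine the panel. Digestive cells may pass both fluorescence checks, and their transcripts can outrank taste markers and stress genes in every replicate. For a gene exclusive to one cell type, the expected ratio is about (s·x + b)/(r·x + b). Here s and r are that type's shares of sorted and reference RNA, x is its expression of the gene, and b is the pseudocount. Abundant enzymes approach s/r, while modest transcripts are drawn towards one.

Steps 1 and 2 are reasoned precautions of unproven benefit. Steps 3 to 5 decide the panel and will be completed regardless.

1. We will pass reporter-negative siblings through the identical gate. Dividing their positive-event rate by the transgenic rate will estimate the autofluorescent fraction. An appreciable fraction will prompt a tighter gate.

2. We will image transgenic viscera for faint GFP and assay a pilot sort by qPCR for elastase, trypsin and chymotrypsinogen. If these are enriched, we will remove the viscera before dissociation or require a second label.

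3. We will record the source tissue of every leading gene. A group of products from one unrelated organ will be classed as suspected co-sorting, and genes covarying with it across collections will be flagged. This will show whether the risk has materialized in cavefish.

4. We will locate established taste-restricted genes and extend the search to their ranks, even beyond the first hundred. Weak enrichment of a broadly expressed gene will not be taken to mean that taste cells lack it.

5. We will test candidates from across this range by in situ hybridization in intact larvae, because qPCR on sorted material would carry over any contamination. We will prepare several times more probes than the panel needs, allowing for unclear staining and expression in neighbouring cells. Candidates resembling stress genes will be examined before rejection. Only probes that selectively stain taste cells will enter the panel.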